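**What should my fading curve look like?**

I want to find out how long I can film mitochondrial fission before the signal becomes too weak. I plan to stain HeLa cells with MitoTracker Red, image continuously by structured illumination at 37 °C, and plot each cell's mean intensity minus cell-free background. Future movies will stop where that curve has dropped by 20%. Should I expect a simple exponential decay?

**Best answer**

You are averaging over a region much larger than the thing you care about, while giving its label time to move. A marker that stays detectable away from its source goes on being counted, and makes the source seem more persistent than it is. Citrus shoots grafted onto infected roots can have bacterial DNA in their stems yet transmit no disease, probably because bacteria keep arriving from below and the test counts dead ones too.

In your cells, illumination damages mitochondria, and released MitoTracker Red can collect in the endoplasmic reticulum, still glowing and still inside your outline. Cell-free background won't remove it. The curve may therefore hold level or, as can happen with this dye, rise at first, and you would set your stopping point too late.

Take the limit from intensity within mitochondria. Recalculate an Otsu mask for every frame, check that it excludes reticulum, and measure on unfiltered images. Subtract background, normalize to frame one, and plot this beside the whole-cell curve. Score signal outside the mask and mitochondrial width separately. End your movies at 20% mitochondrial loss, or sooner if width reaches 125% of its starting value.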